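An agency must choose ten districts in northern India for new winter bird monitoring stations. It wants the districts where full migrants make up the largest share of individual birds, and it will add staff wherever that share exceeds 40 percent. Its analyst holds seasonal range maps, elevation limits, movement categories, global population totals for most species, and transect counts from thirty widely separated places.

**1. How should the analyst estimate the shares behind the ranking?**

She should trim winter ranges by elevation, overlay them on an equal-area grid, and divide each cell's number of full migrant species by its total number of species. Species lacking population totals stay in, and nomads and altitudinal migrants remain separate categories. Averaging cells gives a score for each district.

**2. The agency cares about individuals, so why not weight species by population over range area?**

That ratio assumes a species is equally dense everywhere, so locally scarce birds can dominate cells and scramble the ranking. Counting every species once usually matches ground counts at least as well. It adds little bias unless migrants are systematically commoner or rarer than their neighbors. Support comes mostly from North America, so she should compare log abundance among categories within each site by analysis of variance, and test both maps against the transects.

**3. Can the map settle staffing?**

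It cannot do so alone. Mapped differences may be less than half their true size, with high shares underestimated. She should regress mapped on counted shares, inspect slope and R², and confirm the threshold in the field.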